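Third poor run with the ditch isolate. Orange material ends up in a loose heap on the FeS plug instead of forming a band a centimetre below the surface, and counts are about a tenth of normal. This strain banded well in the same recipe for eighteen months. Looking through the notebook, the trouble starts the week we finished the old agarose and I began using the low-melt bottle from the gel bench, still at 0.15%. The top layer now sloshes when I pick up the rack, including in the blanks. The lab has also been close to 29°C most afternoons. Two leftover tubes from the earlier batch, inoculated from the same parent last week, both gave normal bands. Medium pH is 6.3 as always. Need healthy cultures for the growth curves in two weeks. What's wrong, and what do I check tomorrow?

Your top layer almost certainly isn't setting. Low-melt agarose makes a weaker gel, and at 0.15% and 29°C it can stay liquid, so convection disrupts the gradients and the oxides sink. They probably carry the cells down onto the FeS, where there is almost no oxygen to grow on. The normal bands in the older tubes show that the strain is fine.

Here is what I'd do tomorrow:

1. Borrow standard agarose and pour a batch at 0.15%, with blanks. Order your original product too.
2. As a fallback, pour low-melt at 0.3% and 0.5%, and chill it to set.
3. Once the tubes are at incubation temperature, tilt them beside a current blank. A good overlay is soft but doesn't slosh.
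4. After your usual equilibration time, inoculate from one of the two good bands, keeping the other in reserve.
5. Incubate at the strain's usual temperature, or around 20 to 22°C. Leave a couple of standard agarose tubes on the bench, since failure only there would mean the heat matters too.

You should see bands within a week, leaving time for one more transfer before the growth curves. Use the same agarose bottle and temperature for that transfer and the whole experiment, since both can affect growth.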